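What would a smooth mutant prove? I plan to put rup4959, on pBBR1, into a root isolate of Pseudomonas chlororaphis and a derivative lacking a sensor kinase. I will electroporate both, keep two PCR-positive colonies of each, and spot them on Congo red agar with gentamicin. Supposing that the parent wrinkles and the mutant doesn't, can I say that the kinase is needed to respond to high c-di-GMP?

Best answer: You would be inferring a failed response without knowing that the stimulus was there. Each transformant comes from its own delivery event, so a working construct in the control says little about the copy in another clone. Resistance and a short PCR product can both survive damage that destroys the gene's function.

This particular vector and insert have reportedly been rearranged by electroporation into P. putida, though not by conjugation. No mechanism or rate is known, and for your isolate it is only a suspicion. But it leaves two readings: the kinase matters, or c-di-GMP never rose in those two clones. You could be assigning the kinase a role that it doesn't have.

To separate them, deliver the plasmid by triparental mating and record the morphology of at least 50 exconjugants per strain. Recover the plasmid from smooth clones and sequence all of it. Next, grow them without gentamicin, find sensitive colonies, and confirm plasmid loss by extraction. Mate the original back in and score a fresh 50. Uniform wrinkling would suggest that the earlier plasmid was faulty. Continued smoothness would point to the chromosome, and complementation would tie it to the kinase, but before claiming a failed response you must also show that c-di-GMP is high in the mutant, since the kinase may instead be needed to express or activate Rup4959.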